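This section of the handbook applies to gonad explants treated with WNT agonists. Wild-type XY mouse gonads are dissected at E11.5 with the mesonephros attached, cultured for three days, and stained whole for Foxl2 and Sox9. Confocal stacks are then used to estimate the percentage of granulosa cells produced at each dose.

1. Include Pax8 in the stain. Feminised supporting-like cells also carry Foxl2 and can inflate the granulosa count.
2. Image the entire explant. In Znrf3 mutants these cells apparently extend past the rete, so cropping rete and interstitium is insufficient. Whether agonists act similarly is uncertain, so compare vehicle controls.
3. Accept any Pax8 above negative-control background, because the most Foxl2-rich of these cells are dimmest.
4. Report Foxl2-only cells as candidates and Foxl2/Pax8 cells separately. Confirm proportions by single-cell RNA sequencing, since this panel is unvalidated and no known marker is decisive.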